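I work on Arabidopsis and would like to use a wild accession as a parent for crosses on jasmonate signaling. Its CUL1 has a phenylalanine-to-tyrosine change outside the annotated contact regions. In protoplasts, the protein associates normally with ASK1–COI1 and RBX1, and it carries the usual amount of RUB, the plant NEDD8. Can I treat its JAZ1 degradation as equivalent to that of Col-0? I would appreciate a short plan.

Variants are usually cleared on those assembly checks, but none shows whether COI1 still captures JAZ1, which even a modest scaffold change might hinder. The supporting evidence is scant and comes from human cells, so check directly. Express vector, reference CUL1 or variant in protoplasts, with equal COI1 and jasmonate treatment. Level the JAZ1 inputs by short proteasome inhibition, then compare JAZ1 recovered per COI1. Also silence CUL1 and COI1 individually in jasmonate-treated cells from your accession and several reference accessions. If confirmed silencing raises JAZ1 only in the references, do not assume equivalence.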